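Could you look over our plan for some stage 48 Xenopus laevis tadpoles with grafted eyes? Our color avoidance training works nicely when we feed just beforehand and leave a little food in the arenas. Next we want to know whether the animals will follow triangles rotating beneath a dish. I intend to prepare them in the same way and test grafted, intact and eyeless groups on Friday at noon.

Following scores come from watching which way swimming animals travel. Satiated tadpoles often rest, so your training preparation could make sighted animals look blind. Finish every group's last meal by Thursday noon, move them into clean medium, and give nothing until Friday's test is over, including in the dishes. Feed immediately afterward. The 24 hours comes from experience rather than a measured optimum, so check on a few spare animals that most swim and remain healthy. Keep providing food before and during avoidance training, where hunger prevents learning.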